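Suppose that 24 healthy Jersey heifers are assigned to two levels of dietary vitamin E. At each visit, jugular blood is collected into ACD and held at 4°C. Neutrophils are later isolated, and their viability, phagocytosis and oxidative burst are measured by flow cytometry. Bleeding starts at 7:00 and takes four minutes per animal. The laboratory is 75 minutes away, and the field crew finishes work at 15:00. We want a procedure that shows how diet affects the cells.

First, require isolation to start within three hours of the first bleed, here by 10:00. The reason follows from how a reading arises.

Let t be the time from bleeding to isolation and V(t) the viable fraction. A cell-averaged signal is approximately

S(t) = V(t) × L(t) + [1 − V(t)] × D(t),

where L and D are the signals from viable and dying cells. We want S(0), but apoptosis continues in chilled ACD or EDTA. V stays near 0.9 for three hours, is around 0.8 at six and is roughly two thirds or less at twelve. Waiting for the crew makes t exceed nine hours, so S substantially reflects storage.

Second, convert the limit into a bleeding window:

W = 180 − packing − travel − handover − margin.

Using 10, 75, 10 and 25 minutes gives W = 60 minutes. Bleeding everyone takes 96, so use two batches of twelve, each with a courier and its own deadline. Isolating on site also works, as does bleeding just before departure if timing relative to feeding stays constant.

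Third, L itself varies with t. Phagocytosis can rise over the first hours, and burst is weaker by six. Record each delay and balance it across diets.

Fourth, measure V properly. Identify neutrophils with a granulocyte marker, exclude only debris by scatter, and stain with annexin V and propidium iodide. Then V = double-negative neutrophils ÷ all neutrophils. Tight gates and dye exclusion alone both inflate it.

Fifth, fix and report medium glucose, which raises burst and might conceal an impairment. Consider running both 0 and 7.2 mM.

Finally, process paired tubes immediately and at the longest planned delay, and count the preparations with V of at least 0.8. Plot the main outcomes against t. These checks matter because three hours is a working limit based on few healthy heifers, and the interval from three to six hours is uncharted.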